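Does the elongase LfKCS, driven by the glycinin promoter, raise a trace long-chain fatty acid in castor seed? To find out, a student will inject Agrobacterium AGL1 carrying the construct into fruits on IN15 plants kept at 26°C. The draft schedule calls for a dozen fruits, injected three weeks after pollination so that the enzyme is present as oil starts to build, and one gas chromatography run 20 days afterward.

**Testing a gene in attached castor seeds**

1. Date each flower at pollination and wait about 40 days. Almost every seed injected at three weeks aborts within 20 days, although about half still survive on day five.
2. Inject about 50 fruits per construct to obtain a dozen usable ones on day 20, plus extras for earlier sampling. Half or slightly more will still be lost, and this number assumes 40% survival and expression in 60% of survivors.
3. Grow the culture to optical density 0.2, pellet it, and resuspend in the same volume of MS medium containing 30 g/L sucrose and 100 µM acetosyringone.
4. Push a 0.33 mm needle into the endosperm, pierce the seed again to relieve pressure, and deliver 300 µL. Treat empty-vector fruits identically to separate the gene's effects from the injection's.
5. Collect both groups on days 5, 10 and 20, recording abortion and confirming expression. This construct can raise a trace fatty acid severalfold at first, yet show nothing at the end.
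6. If only the early samples exceed their controls, report an active gene with a temporary effect.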